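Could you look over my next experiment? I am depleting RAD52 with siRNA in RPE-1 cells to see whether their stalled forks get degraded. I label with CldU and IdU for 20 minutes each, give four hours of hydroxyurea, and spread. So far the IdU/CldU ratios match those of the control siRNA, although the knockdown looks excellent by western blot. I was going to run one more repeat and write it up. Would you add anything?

Yes, add S1 nuclease before spreading. Resection may spare one labelled strand, which keeps your ratios normal until S1 removes it.

Stall both siRNA groups with and without 50 µM mirin. Permeabilise, wash, and give duplicate dishes either 20 U/mL S1 or its buffer for 30 minutes at 37°C, then spread. Look for knockdown tracts that become shorter than equally digested controls and recover with mirin. That points to MRE11 degradation, provided native IdU staining confirms nascent strand exposure, as S1 cuts gaps too. The precedent is slim, so replicate it in RPE-1.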